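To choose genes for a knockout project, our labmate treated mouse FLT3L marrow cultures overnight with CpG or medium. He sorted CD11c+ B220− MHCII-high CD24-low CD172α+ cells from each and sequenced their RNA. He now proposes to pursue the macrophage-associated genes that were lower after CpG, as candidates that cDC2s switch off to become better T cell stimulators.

The shortlist may reflect a change in which cells were collected. Perhaps half the untreated gate consists of CD115+ CX3CR1+ DC-lineage precursors, which carry macrophage-like transcripts, capture abundant antigen and prime poorly. CpG depletes them, so their genes can appear repressed without changing in cDC2s. Before ordering knockouts, he should sort CD115− CX3CR1− cells from chilled samples, separate CD83+ mature from CD83− immature cells, and compare matching subsets across treatments. He should also count precursors in both conditions, because their usual share has not been established across laboratories.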